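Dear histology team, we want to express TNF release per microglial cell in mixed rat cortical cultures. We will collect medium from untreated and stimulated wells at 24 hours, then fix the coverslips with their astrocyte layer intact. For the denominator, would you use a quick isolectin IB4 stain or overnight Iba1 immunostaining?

Your denominator must include cells in different states, and a signal typical of only one state leaves the others uncounted. Plankton counters meet this when they identify the symbiont Richelia by its orange glow: in some diatoms it glows red, and occupied hosts look empty.

Here the overlooked form would be ramified microglia, common in untreated wells. Their denominator would probably be too small, inflating baseline release per cell and understating the response.

Choose Iba1. It labels both shapes, whereas IB4 can show only round, activated cells clearly above the astrocytes. Incubate overnight at 4°C, starting at 1:800, and count every nucleus within a positive cell body in at least ten random fields. Add IB4 only if you also want the round fraction.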